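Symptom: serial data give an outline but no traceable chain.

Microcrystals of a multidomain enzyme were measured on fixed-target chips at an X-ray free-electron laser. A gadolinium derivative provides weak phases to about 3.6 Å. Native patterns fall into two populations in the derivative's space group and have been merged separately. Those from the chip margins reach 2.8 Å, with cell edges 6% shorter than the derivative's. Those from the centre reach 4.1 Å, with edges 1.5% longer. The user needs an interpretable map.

A map hastily averaged with the 2.8 Å population could smear out real helices and make the derivative look useless. Crystals at the margins have probably dried, which can shift domains as well as improve diffraction. No single operator can superimpose two different conformations, however the intensities were recorded.

Remedy: Use the central population first. Assess it by I/σ and half-set agreement, and make sure that any indexing ambiguity is resolved consistently across the sets. Draw a mask around tentative helices in the density-modified derivative map. Run cross-crystal averaging against the central amplitudes and sigmas, allowing the operator to refine from near identity.

When secondary structure emerges, excise the density for each domain. Place these pieces independently in the 2.8 Å data by molecular replacement, check that they join sensibly, and compute phases from the assembly.

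Verification: Shrinkage does not prove domain motion, and this sequence has had little testing. Require interpretable density in every domain before building fully, and look for a falling Rfree during refinement.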